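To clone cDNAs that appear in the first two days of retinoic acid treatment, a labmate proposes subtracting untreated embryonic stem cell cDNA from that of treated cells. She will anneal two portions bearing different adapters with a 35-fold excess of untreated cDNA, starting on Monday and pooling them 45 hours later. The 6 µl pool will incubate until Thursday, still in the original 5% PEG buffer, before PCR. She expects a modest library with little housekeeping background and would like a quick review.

As scheduled, Thursday's PCR will give her no library. Embryonic stem cell cDNA subtractions kept at 5% PEG stop yielding amplifiable material when the first hybridization exceeds roughly 18 hours.

She should add 1.5 µl of 55% PEG as she makes the 6 µl pool, taking it to 15%, and anneal for 24 hours without another denaturation. If her actual pooled volume differs, she should add a quarter of that volume. The rest of her plan can stand.

Is that sure to work? She can rely on these conditions for stem cell cDNA. Libraries amplify after 45 hours, and enrichment of a transcript absent from the untreated cells improves more than tenfold. She can't count on the same gain for genes that are only mildly induced, and some housekeeping cDNA will remain. Adding fresh untreated cDNA at pooling would be only an experiment, as it isn't an established way around the time limit.

She should keep her timetable and put the PEG addition on Wednesday's worksheet.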